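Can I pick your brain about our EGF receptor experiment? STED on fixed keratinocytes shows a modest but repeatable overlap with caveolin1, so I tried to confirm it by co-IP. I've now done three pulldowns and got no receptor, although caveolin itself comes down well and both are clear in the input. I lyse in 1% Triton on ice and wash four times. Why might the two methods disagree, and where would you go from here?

My best bet is that the receptor sits near caveolae without binding caveolin. STED overlap only places proteins within roughly 50 nm, so both results can be right. EGFR in neighboring clathrin pits or shared membrane patches would be enough.

Alternatively, your lysis may miss the relevant pool. Caveolae resist cold Triton, so much of it could be in the discarded pellet, even with good inputs. Blot that pellet, and if it is rich in caveolin, add 60 mM octylglucoside to the lysis buffer. A weak interaction could also be lost during washing. For that, crosslink intact cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris, and elute with reducing buffer.

I'd try one more pulldown combining both changes, with an IgG control, cavin1 as a positive control, and transferrin receptor to reveal nonspecific capture. Match the serum and EGF conditions to your imaging, since stimulation redistributes the receptor.

Alongside that, add clathrin as a third color in the same sample and compare your overlap with the same images shifted by a few hundred nanometers. Caveolae often adjoin pits, so receptor in a pit can beat that control too. Score caveolae near and far from clathrin separately, trying cutoffs around 100 to 150 nm from the pit edge. If the excess occurs only beside clathrin, neighboring pits probably explain it. If it persists away from clathrin and the IP stays blank, report proximity, and use immunogold on membrane sheets to see whether the receptor is actually in caveolae.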